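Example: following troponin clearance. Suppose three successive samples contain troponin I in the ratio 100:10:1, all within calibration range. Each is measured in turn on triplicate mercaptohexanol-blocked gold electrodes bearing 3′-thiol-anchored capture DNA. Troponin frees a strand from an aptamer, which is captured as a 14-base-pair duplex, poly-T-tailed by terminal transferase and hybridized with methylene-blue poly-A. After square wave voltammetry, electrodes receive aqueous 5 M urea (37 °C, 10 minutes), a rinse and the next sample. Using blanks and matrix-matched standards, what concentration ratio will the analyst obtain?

Let's start with what urea regeneration is suited to: a short, noncovalent duplex on a firmly anchored probe. It relies on the duplex melting, the probe staying put, and the assay leaving that probe chemically unchanged. We have added an enzyme and a long tail, so we should check that these still hold.

Could we permanently tail the capture DNA? Terminal transferase needs a free 3′ hydroxyl, and our probe's 3′ end is occupied by the thiol linker. The poly-T therefore grows on the captured strand, and removing that strand removes the tail and its methylene-blue poly-A together.

Could that assembly survive the wash? This matters in a descending series, since retaining just 1% of the first sample's signal would add about 10% to the second with a linear response. But however long the poly-A/poly-T region becomes, only 14 base pairs hold it to the electrode. Such a duplex melts at roughly 40–50 °C in ordinary salt. Urea at 5 M lowers that by roughly 10 °C, and the absence of added salt lowers it substantially further. At 37 °C we should be well above melting, with ten minutes for dissociation and a rinse to remove the products. Appreciable carryover is unlikely.

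Could we instead strip the capture layer? Urea disrupts base pairing but does not cleave DNA or gold–sulfur bonds under these conditions. We have only two mild washes between the three readings, so any loss should be a few percent as a rough estimate, against tenfold concentration steps.

We therefore expect each sample to meet an effectively reset electrode. After blank subtraction and conversion through the matrix-matched calibration, the analyst should obtain approximately 100:10:1.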